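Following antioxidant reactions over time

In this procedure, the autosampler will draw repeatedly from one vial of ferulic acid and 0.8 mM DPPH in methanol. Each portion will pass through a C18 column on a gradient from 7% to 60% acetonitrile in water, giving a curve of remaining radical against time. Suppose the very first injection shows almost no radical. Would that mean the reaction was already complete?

Reporting a fast reaction could mistake loss during the run for loss in the vial. Unbuffered, water-rich gradients on C18 turn a variable share of DPPH into DPPH-H, sometimes removing the entire peak even at 1 mM.

1. Keep acetic acid out of the eluent, because it degrades the radical even at 2.5 mM.
2. Run fresh 0.8 mM DPPH alone by gradient and in isocratic 60% acetonitrile. Match flow and injection volume so that only the elution differs.
3. Read the radical at 517 nm and DPPH-H at 330 nm, since identifying conversion takes both: less radical and more DPPH-H under the gradient. If the runs agree, keep your concentration.
4. If there is conversion, run 0.5–2.5 mM DPPH by gradient and find where the radical/DPPH-H area ratio flattens. Exclude detector saturation, which can imitate a plateau.
5. Try a final concentration on the plateau, for example 2.5 mM for one starting at 2 mM. Repeat the comparison to see whether it helps.
6. Record the time course against equally aged DPPH-only controls on the same gradient, so that samples and controls meet the same eluent.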